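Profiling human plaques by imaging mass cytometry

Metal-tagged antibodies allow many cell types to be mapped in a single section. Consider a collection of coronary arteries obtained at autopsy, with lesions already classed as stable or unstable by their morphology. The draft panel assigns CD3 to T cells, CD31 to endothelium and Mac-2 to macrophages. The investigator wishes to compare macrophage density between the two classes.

Add CD68 before running this panel, and calculate macrophage density from CD68-positive cells across each whole plaque. Then divide the number bearing both CD68 and Mac-2 by the CD68 total, and present this fraction as its own result.

The reason is biological, so a better detector cannot help. Mac-2 (galectin-3) is absent from a sizeable portion of plaque macrophages, particularly in advanced or unstable lesions. Used alone, it could erase a true excess in the unstable class. Estimates of the shortfall rest on few specimens, so determine it in yours.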